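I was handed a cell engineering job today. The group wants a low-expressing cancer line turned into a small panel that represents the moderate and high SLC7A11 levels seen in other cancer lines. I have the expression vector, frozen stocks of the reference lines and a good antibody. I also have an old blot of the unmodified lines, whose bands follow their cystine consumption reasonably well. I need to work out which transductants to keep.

A band comes from all the SLC7A11 in a lysate, whereas transport comes only from molecules at the surface. Added copies probably compete with other transporters for SLC3A2 to get there, so I should expect less uptake per band, even in my moderate line. I'll keep transductants that outshine the references, measure labelled cystine uptake side by side in unstressed cells, and choose those whose background-corrected counts per cell match. The evidence rests on a few tagged lines, so I'll measure my own gap without assuming its size.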